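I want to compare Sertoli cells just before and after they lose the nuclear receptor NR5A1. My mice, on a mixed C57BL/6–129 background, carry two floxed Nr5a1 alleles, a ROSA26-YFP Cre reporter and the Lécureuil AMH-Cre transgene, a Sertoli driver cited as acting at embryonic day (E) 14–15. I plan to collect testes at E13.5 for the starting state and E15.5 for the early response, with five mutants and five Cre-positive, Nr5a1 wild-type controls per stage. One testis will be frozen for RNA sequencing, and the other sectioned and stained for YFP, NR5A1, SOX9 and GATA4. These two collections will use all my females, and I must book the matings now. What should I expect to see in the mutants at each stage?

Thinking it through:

E13.5 represents the starting state only if Cre has not yet acted. Endogenous Amh switches on in Sertoli cells at about E11.5 to E12.5, and a transgene driven by an AMH promoter may follow soon afterwards. The cited E14–15 window shows that recombination has occurred by then, but does not establish its earliest onset. If Cre appears around E12.5, excision and turnover of a transcription factor could both be well advanced within a day. The E13.5 mutants would then already be responding, and E15.5 would fall roughly two days after protein loss.

That delay matters because NR5A1 supports Sox9 and Amh expression, as well as Sertoli cell survival. By E15.5, whole-testis RNA could reflect missing Sertoli cells and secondary changes in their neighbours as much as direct regulation. The sections would reveal this, but only after every female had been used.

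Losing track of mutant cells is a smaller concern. YFP remains on after recombination, and GATA4 should persist even if SOX9 fades, while NR5A1 staining checks actual loss, with Leydig cells as an internal positive control. Cre toxicity is covered by the Cre-positive controls. The mixed background adds variation, but five animals per group should reveal large changes.

At E13.5, the mutants will probably have fairly normal cords containing YFP-positive Sertoli cells, many already weak or negative for NR5A1. At E15.5, expect extensive NR5A1 loss, reduced SOX9 and Amh, and possibly fewer Sertoli cells in disorganised cords, with GATA4 retained in the survivors. Early deletion seems more likely than not, although results on this driver's onset differ between labs, and the severity of the later damage is less certain. Book the matings for E12.5 and E13.5 provisionally, staggering them so that the first E13.5 litter is stained for YFP and NR5A1 before the rest are collected. That result should fix the final pair of stages, with the baseline accepted only where Sertoli NR5A1 still matches the controls.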